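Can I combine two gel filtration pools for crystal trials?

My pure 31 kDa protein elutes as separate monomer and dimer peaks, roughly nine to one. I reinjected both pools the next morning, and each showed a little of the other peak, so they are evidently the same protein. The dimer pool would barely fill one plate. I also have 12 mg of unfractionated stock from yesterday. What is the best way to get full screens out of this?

Calling the pools interchangeable would be a mistake, and so would concluding that you can only get 10% dimer. The peaks resolve because exchange is slow, so fresh pools enter the drops as different samples. One might crystallize while the other never does, and it may lose that ability during storage.

Your stock may supply the missing dimer, which can overtake monomer within days.

1. Hold the stock at 4 °C and several mg/mL.
2. Run identical analytical injections daily for three days or more, dividing the dimer area by the sum of both peak areas. One night can hide most of the change.
3. At the plateau, or earlier if aggregate builds or recovery falls, separate the stock and leave out the overlap.
4. Concentrate both pools to the same mg/mL and immediately set the same screens at the same temperature.
5. Flash-freeze spare aliquots, and label trays with species and time since elution.

Support for this is thin, and it isn't established that a mixture would fail, so screen both species without assuming a winner. If a hit stops repeating, try newly separated protein first.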